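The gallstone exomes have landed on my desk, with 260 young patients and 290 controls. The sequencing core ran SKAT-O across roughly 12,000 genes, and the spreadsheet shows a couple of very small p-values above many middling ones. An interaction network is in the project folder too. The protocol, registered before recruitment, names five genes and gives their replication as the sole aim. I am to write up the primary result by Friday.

A modest cohort with a tail of near misses makes me think of HotNet2. If I were searching the exome for a connected set of new genes, strict significance would discard too many real ones. I would then heat network genes with a false discovery rate under 0.5, or the leading 20 if fewer passed.

However, the protocol fixed five genes in advance. I have no shortlist to draw from the ranking, and a gene's neighbors cannot tell me whether its association replicates. Ordinary testing answers the question.

I will confirm that the variant filters and covariates match the protocol, then extract the five p-values. Unless another correction was registered, I will compare each with the Bonferroni threshold of 0.05/5 = 0.01. All five go in the table, with carrier counts, burden effect estimates and confidence intervals, and I will check that the directions agree with those expected. Any gene that misses will be described as unconfirmed, since a sample this small cannot rule out a modest effect.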